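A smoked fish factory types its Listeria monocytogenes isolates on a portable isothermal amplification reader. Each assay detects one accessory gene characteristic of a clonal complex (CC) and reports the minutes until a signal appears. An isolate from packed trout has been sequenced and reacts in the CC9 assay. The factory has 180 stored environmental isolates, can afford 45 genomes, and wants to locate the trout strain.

Exclude an isolate only when it clearly belongs to another CC, and sequence those left unassigned.

This follows from how a signal arises. Amplification requires the gene, whereas relatedness reflects the whole genome. One deletion can remove a marker, as happens with lmo1118 in CC9, while barely changing anything else. Negatives therefore comprise other CCs plus any relatives lacking the gene, whatever the trout isolate carries. Repeating the assay cannot separate these groups, but other CCs have their own markers, so subtracting them concentrates the hidden relatives.

Because a false assignment discards a possible match, first run known positives and negatives at similar DNA input. Set each time cutoff just after the early true positives, leaving later signals unassigned. Keep CC9 positives, then test negatives for the factory's other CCs, commonest first. Confirm the species of the remainder and sequence them, together with positives spread across locations and dates. If 45 genomes are too few, sample both groups and call the rest unresolved. Genome-wide distance decides matches and reveals whether this clone includes marker-negative members.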